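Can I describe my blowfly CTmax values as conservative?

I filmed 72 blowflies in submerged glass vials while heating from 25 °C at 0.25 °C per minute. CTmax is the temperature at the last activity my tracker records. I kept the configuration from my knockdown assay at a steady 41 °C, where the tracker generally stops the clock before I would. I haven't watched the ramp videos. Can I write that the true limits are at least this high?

No. Overestimation is the likelier bias here. At steady heat, your tracker probably finishes early because weak twitches fall below its noise threshold. During a long ramp, bubbles, debris or flicker may exceed that same threshold, and one such event after coma becomes the "last movement". Multiply the delay by the ramp rate: eight minutes adds 2 °C in your setup.

That explanation is inferred from limited evidence, so measure the bias on your own rig. Hand-score some ramp videos from each treatment, calculate tracker minus hand values, and test whether the difference departs from zero or varies among treatments.

Then run dead blowflies through a complete ramp and use their maximum signal as your new threshold. Subtract it from activity summed in 15-second bins, zeroing any negatives. Plot the result against measured temperature, and watch the footage wherever an endpoint comes long after activity collapses. Last midline crossing and total distance moved are useful additional measures.

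Until then, write that the values are relative measures that may overestimate CTmax.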